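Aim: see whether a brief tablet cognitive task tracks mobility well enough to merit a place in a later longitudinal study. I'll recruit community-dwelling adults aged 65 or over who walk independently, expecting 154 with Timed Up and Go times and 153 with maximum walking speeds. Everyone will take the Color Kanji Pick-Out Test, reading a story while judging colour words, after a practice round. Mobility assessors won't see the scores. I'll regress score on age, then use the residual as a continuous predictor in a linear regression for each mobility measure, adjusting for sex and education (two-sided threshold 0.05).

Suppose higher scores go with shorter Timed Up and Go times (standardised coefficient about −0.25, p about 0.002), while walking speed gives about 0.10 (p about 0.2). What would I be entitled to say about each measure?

Your score combines reading, divided attention and the speed of responding on a tablet. Some general motor slowness could therefore pass into both the score and Timed Up and Go. That limits a claim about a specifically cognitive mechanism, but matters little when choosing a task that tracks mobility.

Residualising then removes the linear age component from the score while leaving it in the mobility outcomes. Because the residual is uncorrelated with age, this mostly adds noise, provided sex and education do not reintroduce much dependence. Including age in the final models is cleaner and will probably tighten the estimates without changing them greatly.

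At the last step, Timed Up and Go times are often right-skewed, and unequal variance could make ordinary standard errors too small. Your figures imply a standard error of roughly 0.08, which would need to grow by about 60% to erase significance. That is unlikely with 154 independent walkers unless a few extreme times dominate, which a residual plot and robust standard errors would reveal. The result also comfortably survives allowing for two outcomes.

You could say that higher age-adjusted scores are modestly associated with faster Timed Up and Go performance after adjustment for sex and education (−0.25, rough 95% interval −0.41 to −0.09). For maximum walking speed, you found no clear evidence of an association (0.10, roughly −0.05 to 0.25), with both no relationship and a modest positive one remaining plausible. Claiming that the task tracks one measure better than the other would require a direct comparison of the coefficients. The Timed Up and Go result supports including the task in your longitudinal study, where you can test whether it predicts decline.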